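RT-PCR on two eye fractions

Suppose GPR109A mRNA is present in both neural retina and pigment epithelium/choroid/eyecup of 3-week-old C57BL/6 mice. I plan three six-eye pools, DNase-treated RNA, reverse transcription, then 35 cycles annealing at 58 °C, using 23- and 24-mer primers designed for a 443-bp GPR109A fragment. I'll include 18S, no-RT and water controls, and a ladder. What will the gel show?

Let's ask what differs between our two fractions besides the transcript. The C57BL/6 eyecup contains melanin, which can accompany RNA through extraction and inhibit reverse transcription and PCR, whereas neural retina has very little. That error wouldn't cancel, and abundant 18S could still reach a plateau despite partial inhibition. To erase the band, though, inhibition would have to be severe. With ordinarily clean RNA and 35 cycles, we would more likely get a somewhat weaker band. A brown preparation or feeble 18S signal would call for cleanup or dilution.

We also need to distinguish cDNA from genomic DNA, because the GPR109A coding region has no introns and both could give the same product. DNase should remove that template, and our no-RT lanes test for any remainder in the same RNA. The primer lengths, annealing temperature and product size are all routine.

We should therefore see a band at 443 bp, between the 400 and 500 bp markers, in both neural retina and pigment epithelium/choroid/eyecup from all three pools. The 18S product should appear in every reverse-transcribed sample, and the no-RT and water lanes should lack the GPR109A band. That shows presence in both fractions, although endpoint brightness won't tell us which contains more.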